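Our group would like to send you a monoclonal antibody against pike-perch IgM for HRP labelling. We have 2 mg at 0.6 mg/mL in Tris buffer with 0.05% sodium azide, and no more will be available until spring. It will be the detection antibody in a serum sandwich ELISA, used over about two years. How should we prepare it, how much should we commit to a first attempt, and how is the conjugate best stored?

I would commit 200 µg (about 330 µL) to the first attempt. At a typical working concentration of 0.1 to 0.5 µg/mL, that covers dozens of plates even after losses.

1. Confirm that the antibody is purified and free of BSA or gelatin, which would also be labelled. Keep the reserve in its present buffer at 4 °C, or freeze aliquots once at −80 °C if it tolerates freezing.
2. Exchange the trial portion into azide-free PBS with a spin desalting column, because Tris competes in amine coupling and azide inhibits HRP. Aim for about 1 mg/mL, concentrating if necessary, and check recovery by A280.
3. Ship it chilled overnight, stating the concentration, buffer and isotype.
4. For labelling, I would use an activated HRP kit at roughly equal masses of enzyme and antibody. Titrate the product from 0.05 to 2 µg/mL in your sandwich before committing more.
5. Store it in the dark in a commercial HRP stabiliser at 4 °C, or in 50% glycerol with 1% BSA at −20 °C, my preference for two years. Keep azide out of all diluents.

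If labelling damages binding, try thiol-directed coupling. If sensitivity is the limitation, biotinylation with streptavidin-HRP is a good alternative.

Freeze single-use aliquots of pooled pike-perch serum now and run one on every plate to reveal any drift.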